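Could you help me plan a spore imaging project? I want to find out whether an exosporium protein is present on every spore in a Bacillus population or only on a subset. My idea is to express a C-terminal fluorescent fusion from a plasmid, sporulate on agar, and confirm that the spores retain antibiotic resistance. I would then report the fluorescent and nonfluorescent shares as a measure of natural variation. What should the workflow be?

The most important change is to put the fusion in the chromosome in single copy. Plasmid-borne exosporium fusions leave some spores dark, often a substantial share in bench experience, even when nearly all retain resistance. You could mistake those spores for the subset you are seeking. Resistance shows only that a viable spore carries the marker, while labeling depends on the mother cell. Why the spores stay dark is unknown.

1. Integrate the fusion at a neutral site, such as the amylase locus. Expect dimmer signal and set your exposure accordingly.

2. Keep the gene's own promoter and ribosome binding site. Exchanging these between related proteins can exchange their localization patterns.

3. Prepare untagged spores alongside the tagged strain and image both with the same settings. The untagged spores define background.

4. Select a few hundred spores in brightfield, and only then score their fluorescence. Choosing them in the fluorescence channel would omit the dark ones.

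5. Report the labeled fraction p among n spores with standard error sqrt(p(1 − p)/n). Repeat with independent preparations.

6. Test function in a deletion mutant, with the untagged gene as a control. Even an integrated fusion can localize beside the native protein yet fail to replace it.

As a guide, ExsY-mCherry integrated at amyS in Bacillus anthracis Sterne labels roughly nine in ten spores or more, and bench experience is that other integrated C-terminal ExsY and CotY fusions also label consistently. The plasmid problem is known for those two proteins in that strain on agar, so in another species you would need to check before trusting plasmid labeling.

A plasmid can still give you a bright first look at roughly where the protein goes. Since your question is about proportions, build the integrated strain and base your answer on its direct counts.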